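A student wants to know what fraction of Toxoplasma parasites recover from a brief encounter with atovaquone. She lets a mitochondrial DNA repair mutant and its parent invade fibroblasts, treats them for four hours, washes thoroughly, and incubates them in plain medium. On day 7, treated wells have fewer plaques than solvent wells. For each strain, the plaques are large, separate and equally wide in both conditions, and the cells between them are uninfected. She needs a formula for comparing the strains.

The telling detail is that these plaques grew to full size in drug-free medium. Following a parasite from inoculation to counting shows why an ordinary day-7 ratio will serve.

Suppose a well receives N parasites, of which a fraction e can invade and found a plaque. Let s be the fraction of those that recover from treatment, and let v be the chance that a survivor's plaque is visible at fixation. The expected treated count is N × e × s × v. With mature control plaques, the solvent count is N × e. Dividing one by the other leaves s × v.

The ratio therefore measures s only when v is close to one. Under continuous atovaquone, a repair mutant can stay alive yet grow so slowly that v is near zero on day 7. Healthy vacuoles then sit in an uncleared monolayer, and treated plates need until roughly day 12.

Here the drug was removed, the plaques match their controls in width, and no infected patches lag behind. Thus v is close to one, and the student can proceed normally.

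1. Fix treated and solvent plates together on day 7 with methanol.
2. Stain with crystal violet, rinse and dry.
3. Count all plaques under a stereomicroscope, and average the replicate wells for each condition.
4. Calculate percent recovery as 100 × mean treated count / mean solvent count. Use each strain's own control so that differences in plating efficiency cancel.
5. Repeat with independent infections, and compare the strains using the percentages from those repeats.
6. Report the concentration, the four-hour exposure and the fixation day.

Further incubation would only risk merging plaques that are already countable. The result should be labeled recovery after washout, which is what she set out to measure.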